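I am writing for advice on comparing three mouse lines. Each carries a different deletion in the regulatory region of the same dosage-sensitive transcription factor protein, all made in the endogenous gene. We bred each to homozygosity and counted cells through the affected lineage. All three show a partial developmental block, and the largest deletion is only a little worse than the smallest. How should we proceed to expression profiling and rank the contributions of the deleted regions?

Counts like yours arise from both the activity of each protein molecule and the number of molecules in a cell. A deletion can change both. If the missing region restrained the factor's own expression, protein may climb two- or threefold and soften a block that still looks convincing. Each line may have a different excess, which could distort your ranking.

First, bring in a null allele immediately. Mate heterozygotes from each line (Δ/+) to +/− mice, giving Δ/−, Δ/+, +/− and +/+ in equal expected shares. Continue producing Δ/Δ, and include complete knockouts, using conditional deletion if necessary for survival.

Second, before making libraries, stain cells of the same stage for intracellular flow with an antibody whose epitope survives all three deletions. Convert geometric mean fluorescence into R = (mutant − null)/(wild type − null). Elevated transcript alongside elevated protein points towards feedback.

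Third, for each allele, take the genotype with R nearest one, either Δ/Δ or Δ/−, as the main comparator to wild type. A doubling or more in homozygotes usually favours Δ/−, while unchanged protein lets you keep homozygotes. Where the rise is small, a single copy may fall short, so compare Δ/− against +/− as well.

Fourth, repeat your counts in both mutant genotypes. A block that deepens as protein falls, while +/− stays almost normal, indicates compensation. Where Δ/− protein remains high, you may still be underestimating the defect.

Finally, verify cell stage before scaling any effect to the knockout. Sort on markers independent of the factor and compare overall expression or chromatin profiles. Knockouts that arrest earlier exaggerate the full effect. Keep knockout-only genes in their own category, since either stage or residual mutant function could explain them.

Support for this behaviour is limited to one factor, so measure every allele rather than predicting its level from deletion size.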